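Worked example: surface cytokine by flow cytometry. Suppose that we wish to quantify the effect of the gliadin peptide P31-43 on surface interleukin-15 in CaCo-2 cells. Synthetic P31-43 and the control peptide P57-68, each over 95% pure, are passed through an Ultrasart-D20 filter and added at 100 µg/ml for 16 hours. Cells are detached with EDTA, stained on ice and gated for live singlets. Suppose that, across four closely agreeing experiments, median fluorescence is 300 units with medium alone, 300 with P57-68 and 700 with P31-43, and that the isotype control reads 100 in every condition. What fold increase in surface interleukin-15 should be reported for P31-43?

The first question is what actually reaches the cells. A purity above 95% does not exclude endotoxin, which could provoke an innate response that would be credited to the peptide. However, the Ultrasart-D20 is an ultrafilter with a cutoff of about 20 kDa, used to remove endotoxin. It retains lipopolysaccharide aggregates while passing peptides of roughly 1.5 kDa. CaCo-2 cells also respond weakly to lipopolysaccharide, and the identically handled P57-68 has no effect. A substantial contaminant would have to be peculiar to P31-43, survive filtration and strongly stimulate these cells, which is unlikely. Any peptide lost on the filter would lower the delivered dose, but could not create the increase.

The next question is whether the interleukin-15 stays in place until it is measured. Detachment with EDTA avoids proteolytic stripping, staining on ice limits internalisation and shedding, and gating on live singlets excludes doublets and leaky cells whose internal cytokine could stain. Secreted and intracellular cytokine go uncounted, as they should in a surface measurement.

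Finally, the detector records autofluorescence and nonspecific antibody binding along with the specific signal. The isotype control puts this background at 100 units, and its constancy shows that the peptide has not simply made the cells stickier or more fluorescent. Being additive, the background does not cancel in a ratio, so dividing 700 by 300 to get 2.3 would understate the change. The specific signals are 200 units with medium, 200 with P57-68 and 600 with P31-43.

The result to report is a threefold increase in surface interleukin-15 staining, calculated as (700 − 100)/(300 − 100), relative to either medium or the control peptide. It should be described as isotype-subtracted median fluorescence after 16 hours at a nominal 100 µg/ml.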